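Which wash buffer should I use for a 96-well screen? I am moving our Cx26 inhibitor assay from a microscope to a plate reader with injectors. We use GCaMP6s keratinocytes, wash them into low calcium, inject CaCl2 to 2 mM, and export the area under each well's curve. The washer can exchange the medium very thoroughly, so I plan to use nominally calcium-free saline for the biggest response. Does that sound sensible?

Use saline with a defined 60 µM Ca2+ as your starting point. Your reader collects the same biology as the microscope: a quick spike, then a prolonged wave that accounts for most of the exported area. Even 20 µM during preincubation can wipe out that wave, possibly by draining stores. Thorough calcium-free washing could therefore open more channels while shrinking your screening window.

The cutoff is not well mapped, so devote a plate to finding yours. Equilibrate columns at, say, 20, 40, 60 and 100 µM for 15 minutes at room temperature, with 100 µM flufenamic acid in half the wells. Keep residual volumes consistent and stagger the washes so that waiting times match.

Read a 20-second baseline, inject, and follow for ten minutes. End with about 0.4 µM ionomycin, which should give the highest peak. Integrate the baseline-subtracted signal between the two injections and divide by the ionomycin rise.

Screen at the concentration where unblocked wells retain the hump at 2–3 minutes and differ most clearly from blocked wells.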